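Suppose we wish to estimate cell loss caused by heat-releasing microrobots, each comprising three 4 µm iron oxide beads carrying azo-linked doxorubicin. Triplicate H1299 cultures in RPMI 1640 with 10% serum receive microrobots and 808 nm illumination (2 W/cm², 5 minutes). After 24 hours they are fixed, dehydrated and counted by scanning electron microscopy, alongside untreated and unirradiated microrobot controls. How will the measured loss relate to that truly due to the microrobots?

Let's put three groups on the board: untreated cells, microrobots in the dark and microrobots with light. We have no group with light alone, so anything the laser does by itself gets credited to the microrobots. How large could that be?

The beam delivers 600 J/cm², which sounds severe, but it has to be absorbed to do harm. Water absorbs only about 2% per centimetre at 808 nm, and phenol red, serum and these unpigmented cells absorb very little. That gives us roughly 12 J per millilitre in the beam, or about 3 °C of warming before any heat escapes. Killing cells within five minutes generally needs temperatures in the upper forties or beyond, so we would need several times that heating. The iron oxide absorbs strongly, which is why heating and azo cleavage concentrate around the beads. Direct photochemical damage is also unlikely to be substantial with continuous light at this wavelength and intensity.

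Next we consider the counting. Fixation and dehydration can wash cells away, but all groups undergo the same steps, so ordinary handling loss largely cancels. Injured cells will detach more readily, but their injury comes from the treatment, and by 24 hours most lethally heated cells should have detached anyway. Some dying cells will remain and be counted, so we should describe the result as loss of attached cells, which includes reduced proliferation, and not as an exact percentage killed.

We should therefore expect the measured loss to be close to that truly caused by the microrobots, with little or no inflation from the laser itself. Comparison with untreated cultures gives the total effect, and comparison with unirradiated microrobots gives the part triggered by light, combining heat and released doxorubicin. A laser-only well would be an easy confirmation, and we would expect it to look like the untreated cultures.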